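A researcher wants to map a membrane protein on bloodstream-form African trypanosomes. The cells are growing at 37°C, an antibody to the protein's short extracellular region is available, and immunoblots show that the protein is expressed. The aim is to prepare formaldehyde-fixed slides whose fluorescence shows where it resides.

Fixing at growth temperature is the usual choice, but it can erase the signal. Fluorescence requires antibodies to pass between the coat's variant surface glycoproteins. When warm, these molecules move and apparently become cross-linked over shorter proteins. Triton removes only the lipid, so access must be preserved during fixation. Therefore, chill and wash the cells in ice-cold, glucose-containing buffer first, then fix in 3% paraformaldehyde at 0°C for 10 minutes. Evidence covers only two proteins, so compare warm and cold fixation for yours.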